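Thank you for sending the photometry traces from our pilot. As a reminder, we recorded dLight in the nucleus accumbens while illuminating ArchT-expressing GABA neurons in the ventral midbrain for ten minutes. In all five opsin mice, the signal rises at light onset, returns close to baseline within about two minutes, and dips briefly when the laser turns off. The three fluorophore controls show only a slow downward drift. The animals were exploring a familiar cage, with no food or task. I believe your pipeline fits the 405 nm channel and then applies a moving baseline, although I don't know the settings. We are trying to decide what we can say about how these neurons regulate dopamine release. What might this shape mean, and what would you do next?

I'd suspect the moving baseline first. It can subtract away a sustained rise and create a dip at offset, exactly this shape. Your controls can't exclude that, since they have no rise to distort.

I'd check the window length and replot the raw 470 and 405 nm channels. Then I'd reprocess without the moving baseline, fitting 405 on pre-light data only. Running an artificial ten-minute step through the original pipeline would also expose any distortion.

If the decline survives, either ArchT inhibition fades or dopamine release adapts, and the dip may reflect rebound. Recording the GABA cells throughout illumination would distinguish these. If firing returns, try eNpHR3.0, which can suppress VTA GABA cells for the full ten minutes. That may not hold in every setup, so verify it the same way.

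For now, you can say that inhibiting these neurons raises accumbens dopamine, but not for how long.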